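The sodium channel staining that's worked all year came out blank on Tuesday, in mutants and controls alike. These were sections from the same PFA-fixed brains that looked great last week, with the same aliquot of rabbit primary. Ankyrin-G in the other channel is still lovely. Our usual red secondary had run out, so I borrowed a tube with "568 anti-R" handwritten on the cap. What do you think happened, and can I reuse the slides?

I'd bet that "anti-R" means anti-rat. An anti-rat secondary would leave your rabbit primary essentially undetected in every section, and it is the one thing you changed. The good ankyrin-G shows that the tissue and general procedure were fine. Ask the owner or find the original vial. If it really is anti-rabbit, the aliquot may have gone off or already been diluted.

Yes, you can very probably reuse the slides, because the rabbit primary should still be bound. Keep them dark at 4°C until you have a proper secondary. Stand them in PBS until the coverslips slide off on their own, which can take overnight with a hardening mountant, and don't pry them. Wash three times for ten minutes, block for 30 minutes, and apply a verified, highly cross-adsorbed anti-rabbit 568 at your usual dilution, typically 1:500, for one to two hours at room temperature. Then wash and remount.

Try one control slide first, ideally beside a fresh section taken through the whole protocol with the new secondary. If both work, go ahead with the rest. If only the fresh one works, repeat the primary overnight on the old slides before adding secondary. If both are blank, try a new aliquot of primary.

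Check the host of your ankyrin-G antibody before choosing the color. Anti-rat secondaries can cross-react with mouse IgG, which would put faint red signal on the very initial segments you want to measure. Your blank channel argues against much of that, but anti-rabbit 647 avoids the issue if that channel is free.

The rescued slides should be fine for localization. For intensity measurements, compare mutants and controls rescued together, and avoid pooling them with earlier runs, since the extra handling may change the brightness.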